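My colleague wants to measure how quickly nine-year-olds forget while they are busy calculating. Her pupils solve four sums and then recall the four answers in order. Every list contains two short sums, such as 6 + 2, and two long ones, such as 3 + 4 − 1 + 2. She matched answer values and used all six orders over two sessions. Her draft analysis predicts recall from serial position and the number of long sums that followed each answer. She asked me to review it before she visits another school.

The analysis needs a term for the length of the sum that produced each answer. Children recall answers to long sums less well, even though retention begins only when the sum is finished.

Her lists tie this cost to delay. In first position, a short sum is always followed by two long ones, and a long sum by just one. The easier answer waits longer, so forgetting can look small or even reversed. The shortfall is roughly the long-sum cost times the difference between delay conditions in their share of long-sum answers. In first position, that is the entire cost. Matching values and balancing orders leave it in place.

I recommend these steps.

1. At the next school, vary each sum's length independently, letting the number of long sums differ between lists. Otherwise preceding, own and subsequent lengths cannot all be separated. Counterbalance orders across sessions, since children improve with practice.
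2. Score recall against each child's stated answer, so that calculation slips do not count as forgetting.
3. Tabulate accuracy by position, own length and subsequent long sums. Compare delays only where position and own length both match. Her existing first-position contrast has no match and must go.
4. Fit logit(probability correct) = child intercept + position + session + b × own sum is long + d × subsequent long sums, with position categorical. The own-sum cost is b, and forgetting is d.
5. Refit without b. If d shifts toward zero or becomes positive, that suggests masking.
6. Inspect estimates by position and session before pooling, because order effects can vary with both.
7. Check whether errors match intermediate totals more often than equally close numbers. Competition from those totals is a possible but untested explanation for the cost.

Even the adjusted d reflects both time and interference, so she should not label it pure decay.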